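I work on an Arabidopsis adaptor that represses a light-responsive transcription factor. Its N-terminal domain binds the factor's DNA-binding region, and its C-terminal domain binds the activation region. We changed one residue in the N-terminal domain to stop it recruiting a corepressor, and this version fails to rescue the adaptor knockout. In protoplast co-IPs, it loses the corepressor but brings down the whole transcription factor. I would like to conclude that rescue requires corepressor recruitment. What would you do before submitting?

A co-IP band appears whenever enough contact remains to survive the washes, so it cannot tell you how many contacts remain. Your C-terminal domain could be supplying that band by itself.

Make two versions of the transcription factor, one lacking each bound region, and check that both accumulate in the nucleus. Precipitate each with wild-type and mutant adaptor, alongside the whole factor and a tag-only control. Use the complete adaptor from your rescue lines, because a substitution can be harmless in an isolated domain and disruptive in a longer protein.

Look first at the factor lacking its activation region. If wild-type adaptor recovers it and the mutant does not, you have lost a transcription-factor contact along with the corepressor, and either loss or both could explain the failed rescue. If neither adaptor recovers it, that construct is uninformative.

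Your conclusion is supported if the mutant matches wild type in binding each deletion. Until then, say that rescue depends on this residue and leave the mechanism open.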